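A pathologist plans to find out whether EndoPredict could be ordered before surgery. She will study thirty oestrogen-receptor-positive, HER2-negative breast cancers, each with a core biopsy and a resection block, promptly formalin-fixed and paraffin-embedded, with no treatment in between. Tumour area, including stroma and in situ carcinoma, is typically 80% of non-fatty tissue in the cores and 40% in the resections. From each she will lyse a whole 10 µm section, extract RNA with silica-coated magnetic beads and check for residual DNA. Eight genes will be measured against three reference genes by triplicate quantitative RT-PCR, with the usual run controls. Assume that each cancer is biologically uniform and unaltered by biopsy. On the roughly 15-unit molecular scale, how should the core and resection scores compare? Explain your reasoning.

Let's follow the tissue through each step. Formalin crosslinks and modifies RNA, and it penetrates a thin core sooner than a resection. Hot paraffin and heated lysis add some fragmentation. These effects can shift raw Ct values, but the assay uses short amplicons and subtracts reference genes that have had the same treatment. We would need substantial gene-specific damage to move the score, which is unlikely with prompt fixation.

The silica beads may lose the shortest fragments, and a small core yields less RNA, but neither should favour particular genes much. Wax carryover would chiefly lower overall recovery or amplification, which the reference Ct values would reveal. The beads also bind DNA, and she is checking for that.

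The step with most room to matter is lysing the whole section, because it includes everything around the cancer. Going from 80% to 40% tumour looks like a twofold dilution. If all tissue yielded RNA equally and the surroundings expressed none of the eight genes, each normalised value would move by about one cycle. In practice, fat and fibrous tissue yield much less RNA than carcinoma, so the shift should be smaller. Moreover, the three proliferation-associated genes raise the score while the five hormone-signalling genes lower it, so a shared dilution largely cancels. Normal ducts express some of the latter genes and could nudge resection scores down, but a shift of several units would require them to supply much of the RNA. That is unlikely at 40% tumour.

We should therefore expect closely matching, strongly correlated scores with little systematic offset. As a rough estimate, most pairs should fall within about one unit on the 15-unit scale. Risk categories should usually agree, with occasional switches near the cutoff of 5, supporting use of the core for the molecular score before surgery.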